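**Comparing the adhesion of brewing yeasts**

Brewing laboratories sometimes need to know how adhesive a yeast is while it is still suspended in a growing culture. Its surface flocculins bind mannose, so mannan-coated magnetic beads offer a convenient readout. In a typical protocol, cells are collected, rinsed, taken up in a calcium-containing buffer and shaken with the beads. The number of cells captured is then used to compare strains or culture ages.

Collection can change the property being measured. Some yeast adhesins cluster under force and bind more strongly. For Als5p, one centrifugation with mild resuspension can increase initial binding by roughly two-thirds. That figure cannot be assumed for flocculins, which require their own comparison with uncentrifuged cells.

Grow at least two cultures per strain in buffered medium with enough calcium for binding. Measure density on aliquots that are then discarded. Leave one portion of each culture untouched (U), pellet and resuspend a second in its own medium (S), and treat a third likewise before vortexing it for one minute at 2,500 rpm (V).

Assay triplicate 1 mL samples at ten cells per bead, shaking at 170 rpm for a constant interval no longer than ten minutes. Recover the beads, wash gently once, and count the captured cells, remembering that flocs contribute.

Report U as adhesion in culture. S/U estimates the preparation artifact, and V/U estimates total inducibility. Retain the rinsing protocol only if the whole transfer, rehearsed in culture medium, matches U within the required precision.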